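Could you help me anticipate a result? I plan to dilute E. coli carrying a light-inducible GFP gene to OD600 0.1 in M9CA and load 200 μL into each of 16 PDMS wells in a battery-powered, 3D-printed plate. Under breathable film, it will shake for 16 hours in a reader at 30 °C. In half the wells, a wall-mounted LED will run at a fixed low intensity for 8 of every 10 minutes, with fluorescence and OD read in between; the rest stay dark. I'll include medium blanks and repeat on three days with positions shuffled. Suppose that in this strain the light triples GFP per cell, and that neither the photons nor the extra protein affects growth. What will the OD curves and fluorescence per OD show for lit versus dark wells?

Let's start with what differs between the two sets of wells. We've stipulated that photons and extra GFP leave growth alone, but an LED also makes heat, and ours sits in the wall of a 200 μL culture. Could the lit wells run warmer and grow faster?

Near 30 °C, E. coli growth speeds up by roughly 5 to 10% per degree, so we'd need about a degree to separate the curves clearly. A dim LED drawing around a milliamp dissipates roughly 3 mW, a little less at our 80% duty cycle. If a well loses roughly 10 to 30 mW per degree to the surrounding plate and air, we get a rise of about 0.1 to 0.3 °C. That changes growth rate by a percent or two, and heat spreading to dark neighbours narrows the gap. We'd need tens of milliwatts per LED for a real problem, which is unlikely at a low setting.

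We might also wonder about evaporation over 16 hours through breathable film and PDMS. We will lose some water, but both groups lose nearly the same amount, shuffling spreads out edge effects, and dividing by OD cancels much of the change. It would take a grossly unequal loss to obscure a threefold difference.

So we should expect essentially overlapping OD curves, rising from 0.1 and levelling off together as the cultures reach stationary phase. Blank-subtracted fluorescence per OD will start out equal, then climb in the lit wells relative to the dark ones over the first few hours as GFP is made and matures. It should approach about three times the dark value, or somewhat less if cellular autofluorescence is an appreciable part of the dark signal. We can read that difference as light-induced expression.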